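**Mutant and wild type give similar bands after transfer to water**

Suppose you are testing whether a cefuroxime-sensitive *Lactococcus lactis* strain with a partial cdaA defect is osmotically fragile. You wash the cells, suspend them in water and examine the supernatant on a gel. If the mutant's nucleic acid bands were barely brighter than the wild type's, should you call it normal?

**Look at the growth medium first.** Growing these mutants with 0.05-0.2 M NaCl reduces their lysis in water, and washing does not undo the protection. Glucose-M17 and heart infusion may conceal the defect too, although little evidence bears on that.

**Regrow both strains without added salt.** Use glucose-yeast extract broth containing, per liter, 13.3 g each of glucose and yeast extract and 10 mL of 0.1 M K2HPO4. Add NaCl only to a separate rescue control.

**Repeat the shock.** Collect 1.5 mL at an OD600 of roughly 0.5. Rinse with buffer (0.1 M K2HPO4, pH 6.5, 10 mM MgSO4) and then with tenfold-diluted buffer, keeping the rinses. Suspend the cells in 100 µL of pure water, spin within 1 minute and run 20 µL of supernatant on agarose.

**Read the new gel.** Expect heavier DNA and RNA bands from the mutant. If both lanes are blank, examine the rinses for premature lysis and test detection with deliberately broken cells. Otherwise, score fragility from the unsalted pair.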